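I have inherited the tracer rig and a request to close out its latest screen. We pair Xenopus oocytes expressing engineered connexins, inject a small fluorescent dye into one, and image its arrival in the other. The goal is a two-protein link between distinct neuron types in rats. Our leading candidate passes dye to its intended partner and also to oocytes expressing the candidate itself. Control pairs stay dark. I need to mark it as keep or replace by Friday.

The dark controls make me believe the transfer is real. However, using a camera instead of electrodes still leaves me with a result about frog oocytes. An engineered connexin can self-couple there while remaining at background in mammalian cells, and more imaging on this rig cannot tell me whether ours does. I know of just one variant with that discrepancy, so I cannot assume it either.

I will mark the candidate as pending and change the host. I need separate HEK293FT batches carrying green and far-red fusions, mixed to test each protein against itself, its partner, Cx36 and Cx43. With about six replicates apiece, I will count dual-labelled single cells as a percentage of transfected cells and compare with known incompatible pairings. I will also look for protein at the membrane.

Paired recordings in Cx43/Cx45 knockouts will then show whether current flows. Persistent self-coupling there means replace. Partner coupling with both self-pairings convincingly at background means keep, whatever the dye did, with same-variant controls to follow in rats.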